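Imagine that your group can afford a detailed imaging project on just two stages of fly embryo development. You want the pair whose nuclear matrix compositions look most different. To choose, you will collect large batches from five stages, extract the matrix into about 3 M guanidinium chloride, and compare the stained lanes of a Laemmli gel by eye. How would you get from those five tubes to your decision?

Most of you would start by precipitating all five, because guanidinium and SDS make an insoluble mess together. They do, and you will see it in the wells. Yet with plentiful fly matrix extract, you still get a readable pattern, and a pattern is all this choice requires. You can save yourselves the cleanup.

Make sure every tube is at 3 M, using water or 8 M stock, and match protein loads afterward. Why fuss? Uneven salt can distort a lane, and you don't want to choose a stage because of that. Add 25 microliters of 5× Laemmli buffer to 100 of sample, boil, and load. Run at 80 volts until the aggregate has formed and the blue front is in the stacking gel. Now turn the power off, rinse out the wells, change the buffer in the gel compartment, and carry on.

How much protein you rinse away remains an open question, so claiming a twofold change would take a recovery check. For today's purpose, load directly and pick the two stages with the most distinct patterns.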